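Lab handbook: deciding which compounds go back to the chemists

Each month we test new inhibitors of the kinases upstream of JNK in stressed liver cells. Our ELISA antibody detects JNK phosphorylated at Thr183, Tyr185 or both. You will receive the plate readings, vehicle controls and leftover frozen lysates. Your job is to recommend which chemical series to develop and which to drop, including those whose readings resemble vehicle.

Resolve the phosphorylation states before dropping a series. JNK left with one phosphate still registers in this ELISA, so an active compound can look inert.

1. Digest 100–200 µg of denatured, reduced and alkylated lysate. Keep the epitope and both sites on one peptide so that it can be captured whole.
2. Add fixed amounts of heavy single, double and unmodified reference peptides, then desalt. These standards correct for subsequent losses.
3. Capture with the ELISA antibody on beads, because it collects both phosphoforms. Capture the reference separately to track total JNK.
4. Wash and analyse by MALDI mass spectrometry, which distinguishes the forms by 79.97 Da.
5. For each form, calculate (treated endogenous/standard) ÷ (vehicle endogenous/standard) ÷ total JNK fold change. Each needs its own standard because recovery and ionisation can differ.
6. Repeat the captures, since small differences between compounds may be noise.
7. Rank series by loss of the double form, which is the fully active one, and list the single form alongside. How often masking occurs is poorly established, so compare this ranking with the ELISA's.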